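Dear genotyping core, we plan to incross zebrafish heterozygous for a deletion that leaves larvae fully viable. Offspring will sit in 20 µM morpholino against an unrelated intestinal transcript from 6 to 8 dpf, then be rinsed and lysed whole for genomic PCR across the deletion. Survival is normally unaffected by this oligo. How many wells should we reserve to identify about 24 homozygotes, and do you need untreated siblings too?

A bath like this can be more active than it looks, because cells that engulf fluid may admit reagents that other cells exclude. At this age, mid-intestinal enterocytes take in enough plain morpholino for partial knockdown, which would matter if we were measuring their RNA or protein.

We will be reading genomic DNA, however. Morpholinos act on RNA and leave the genotype unchanged, so even strong knockdown cannot turn one class of fish into another. Untreated siblings aren't needed. Use the ordinary Mendelian quarter: reserve 96 wells for an average of 24 homozygotes, plus our usual PCR controls.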